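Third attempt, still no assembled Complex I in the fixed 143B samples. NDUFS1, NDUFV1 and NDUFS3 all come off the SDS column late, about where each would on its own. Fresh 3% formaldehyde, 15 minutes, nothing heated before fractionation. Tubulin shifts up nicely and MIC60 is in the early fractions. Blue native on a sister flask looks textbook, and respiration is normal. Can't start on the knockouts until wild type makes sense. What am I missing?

My best bet is that Complex I is assembled but isn't crosslinked enough to survive SDS. Some complexes in or facing the matrix run as monomers even after heavy formaldehyde fixation that holds others together. Your blue native and respiration results say the cells are fine, and neither fixation control reports on the right compartment. Tubulin is cytosolic and MIC60 mostly faces the intermembrane space, whereas all three of your subunits sit in the matrix arm.

Changing the fixation may not rescue it, so use blue native or native SEC in digitonin for Complex I. Your wild type already behaves on blue native, so you can start the knockouts that way now.

If you need fixed samples, first check your existing fractions for matrix assemblies such as HSP60, pyruvate dehydrogenase and the ATP synthase F1 subunits. That helps separate three possibilities:

1. If those also run as monomers, the matrix is probably underfixed, perhaps because formaldehyde is consumed on the way in or by the dense protein there. Fix in a generous volume of PBS without medium, and compare 15, 30 and 45 minutes at room temperature and 37°C, though even doubling both dose and time may not be enough. If that fails, try fixing freshly isolated mitochondria in isotonic HEPES and sucrose.

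2. If they shift well, formaldehyde probably bridges Complex I poorly, since it needs suitable residues very close together. Try a longer, membrane-permeable reagent, such as 1 to 2 mM DSG or DSS from fresh DMSO stock, for 30 minutes before formaldehyde. An NHS-diazirine, which needs an amine at only one end, is another option. Keep Tris and glycine out until the quench.

3. If total subunit recovery is also below that of unfixed cells, the crosslinked complex may be lost during clarification, leaving only free subunits. Blot matched input, pellet and filtered supernatant after reversing at 95°C for 20 to 30 minutes. If it's in the pellet, sonicate more thoroughly without heating, or fix less.

Screen conditions on a 3 to 8% gel with unheated samples and an NDUFS3 blot before another column run. Take the mildest one that shifts most of the signal while keeping it soluble. A knockout known to disrupt assembly will then show whether the shift reflects real complex.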